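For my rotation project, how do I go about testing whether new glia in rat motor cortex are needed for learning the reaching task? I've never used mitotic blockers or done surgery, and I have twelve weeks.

I'd run a pilot infusing the mitotic blocker AraC over motor cortex during training, with an experienced surgeon doing the implants. Twelve weeks is realistic only if the animal protocol already covers this, so check that today.

1. In weeks 1 to 3, complete surgical and cytotoxic handling training, habituate the rats and determine paw preference.
2. In weeks 4 and 5, test the dose in three or four rats plus vehicle controls, using osmotic pumps opposite the preferred paw. About 2% AraC at 0.5 µL/h is a common ventricular regimen, but cortex may need less. Keep the infusion local, since ventricular AraC seems to act mainly near the ventricles and may miss cortical progenitors. Give both groups BrdU at 50 mg/kg intraperitoneally each day to confirm suppression in motor cortex itself, or normal learning would tell you nothing about new glia. Check for tissue damage too.
3. In weeks 6 to 9, randomize about eight rats each to AraC or vehicle. Use four-week pumps, adjusting concentration for flow rate, allow a week of recovery, then train for 10 to 14 days with blinded scoring, giving BrdU as before.
4. In weeks 10 to 12, stain for BrdU with Olig2, Iba1 and GFAP, and compare learning curves.

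AraC hits all dividing cells, so a deficit implicates proliferation generally. If time allows, treat already trained rats to separate impaired learning from impaired movement.

If approval or a surgeon is unavailable, compare BrdU labeling in trained and untrained rats. That is correlational, but it makes a finishable rotation.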